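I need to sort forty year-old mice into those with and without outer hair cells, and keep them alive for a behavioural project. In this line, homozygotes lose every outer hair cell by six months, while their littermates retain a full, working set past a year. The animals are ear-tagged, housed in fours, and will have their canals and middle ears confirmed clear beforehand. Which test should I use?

Wax or fluid could silence a healthy ear, but the examination takes care of that.

Distortion product emissions are the obvious choice, although I'd be judging a cell population by its output. Outputs can mislead when a remnant is enough to keep them at full strength. Old mice that hear well can emit almost normally with half or more of the outer hair cells missing locally, especially towards the apex, possibly because cells remaining there or further along sustain the signal.

That requires some cells to remain. My homozygotes have none anywhere, and their littermates have them all, so there is no partly depleted animal to misclassify.

I'll record emissions at 8, 16 and 32 kHz at our usual moderate levels, with the routine probe calibration. Mice with responses clearly above the noise floor go into the group with cells, and those without go into the other.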